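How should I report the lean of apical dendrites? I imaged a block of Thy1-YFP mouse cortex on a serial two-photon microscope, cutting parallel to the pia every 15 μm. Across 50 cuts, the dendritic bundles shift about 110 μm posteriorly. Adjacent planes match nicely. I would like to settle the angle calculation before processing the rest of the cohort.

Most people would take arctan(110/750), about 8°, but that assumes the planes share a fixed origin. A drift of roughly 2 μm per cut would produce your whole lean while leaving adjacent images nicely matched. Aligning on the dendrites would simply straighten them, whether or not they really lean.

For the remaining blocks, add fluorescent agarose spheres about 90 μm wide to the embedding medium, enough for a few hundred per plane. Slices through a sphere are concentric, so movement of their centres reveals misalignment.

Fit the centres, match them by nearest neighbour, and retain beads found in two or more sections. Estimate every plane's offset d in a single fit, minimising Σ[(y_bi − y_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²). Here b labels beads, i and j label planes, and σ is centre uncertainty. Anchor one plane at zero, and repeat for x.

Report arctan[(Δy − Δd_y)/Δz], after confirming that beads excluded from the fit show no lean. Without an independent reference, your present stack cannot establish the tilt.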